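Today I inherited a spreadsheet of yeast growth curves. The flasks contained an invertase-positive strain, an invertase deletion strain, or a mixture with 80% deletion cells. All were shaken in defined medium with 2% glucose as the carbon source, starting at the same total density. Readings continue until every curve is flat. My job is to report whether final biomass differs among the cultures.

That 80% makes me pause. When food is available only through a shared enzyme, so many non-producers can drain it from the cells doing the digestion. Bacillus on protein can stop growing measurably at that fraction, even with a membrane between the strains. Reports from other systems disagree, and some mixtures recover fully or yield more. On sucrose, I would therefore check several ratios and sugar concentrations, taking each to its plateau.

But these flasks contain glucose. Both strains import it without invertase, so neither relies on the other to release food. There is no reason to predict that kind of collapse or to request extra cultures.

I will do the standard analysis. I will subtract blanks, apply the recorded dilution factors, and average the plateau readings to obtain one value per flask. Then I will compare the three groups across independent cultures and report differences with confidence intervals. Every curve has already levelled off, so slow growth will not masquerade as low yield. I can report any difference as an ordinary difference in yield on glucose.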